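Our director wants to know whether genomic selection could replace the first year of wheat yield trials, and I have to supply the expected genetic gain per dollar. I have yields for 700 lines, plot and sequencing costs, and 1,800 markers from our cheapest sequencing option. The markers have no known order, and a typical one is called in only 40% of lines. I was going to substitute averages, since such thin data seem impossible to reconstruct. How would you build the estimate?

Expected gain is proportional to prediction accuracy, so settle the gap filling first. Averages make lines look more alike and could undersell genomic selection. You may well find reconstruction R² close to zero, but that does not measure predictive value. Multivariate imputation tends to outperform averages most where calls are scarcest.

First, retain markers called in at least about 30% of lines. With yields excluded, start from averages and cycle through markers from fewest gaps to most, predicting each one's missing values from the others with 100 random forest regression trees. Leave values fractional. Stop after ten cycles, or take the previous cycle when sum((new − old)²)/sum(new²) first climbs.

Second, test both fillings in GBLUP on shared, repeated folds and adopt the better yield predictor. Budget only for improvement you measure, because there may be none. Use within-subpopulation correlations if that is where you select.

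Finally, divide the predictive correlation by the square root of line-mean heritability to approximate accuracy. Multiply by selection intensity and the additive genetic standard deviation, then compare gain per dollar with field testing.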